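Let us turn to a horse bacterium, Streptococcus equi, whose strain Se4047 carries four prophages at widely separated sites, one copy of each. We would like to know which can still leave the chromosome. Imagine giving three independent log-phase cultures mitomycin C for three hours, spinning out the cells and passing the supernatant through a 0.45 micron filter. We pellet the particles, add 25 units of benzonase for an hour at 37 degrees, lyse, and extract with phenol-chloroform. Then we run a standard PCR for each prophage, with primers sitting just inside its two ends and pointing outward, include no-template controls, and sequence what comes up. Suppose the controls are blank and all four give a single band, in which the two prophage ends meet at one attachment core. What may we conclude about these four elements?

The template can be followed from its starting place in the chromosome. While a prophage is integrated, primers pointing outward from its ends extend away from each other into host DNA. Recombination between the left and right attachment sites releases a circle in which those primers face each other across a single core. That junction persists through replication and, ordinarily, packaging.

Some chromosomal DNA from lysed cells will pass the filter, and a trace might survive pelleting and benzonase. It cannot readily give this product, however. Each prophage is present once, so there is no tandem junction, and the sites are too far apart for amplification between elements. Mispriming would not reconstruct the two ends joined precisely at one core, still less do so for all four. The sequences dispose of this concern, and the blank controls argue against reagent contamination.

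The excised circles have more than one route to the final tube. They may be packaged in their own capsids, be packaged by another of the resident phages, or spill out as free DNA. Pelleting and benzonase should remove most free DNA, circles included, so packaged DNA is a reasonable source. Nevertheless, endpoint PCR can detect a few surviving molecules, and complete digestion has not been demonstrated. This limits claims about particles, but every one of those routes begins with excision.

All four prophages can therefore still excise from the chromosome and join their ends by site-specific recombination under these conditions. Their recovery from the nuclease-treated pellet is consistent with packaging, but does not establish that each makes its own infectious particles, how often each excises, or whether mitomycin C was required.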